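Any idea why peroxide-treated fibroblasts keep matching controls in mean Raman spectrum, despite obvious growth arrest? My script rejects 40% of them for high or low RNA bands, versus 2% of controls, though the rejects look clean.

Your script is probably throwing away the responding cells. Losing 40% of treated cells against 2% of controls, when the rejects look clean, suggests that the RNA filter is selecting on biology. Peroxide damage and arrest can both change RNA content, and limits based on normal cells will leave you with only the treated cells that resemble controls.

Turn off the RNA criterion and rerun the existing data, rejecting only for technical faults such as cosmic rays, saturation, poor overall signal or missing the cell. Use the same rules for both groups and report the rejection rates.

Even then, the means may match, because high and low RNA cells can cancel. Plot the per-cell distribution of the bands near 785 and 813 cm⁻¹ relative to phenylalanine at 1003 cm⁻¹, checking that the denominator is itself stable. Compare the spread and the fraction in each tail, using independent cultures as replicates, ideally at least three. A reproducibly wider or split distribution is a result in its own right.

If the extremes don't reproduce, check where you sampled. Arrested fibroblasts often enlarge and flatten, so a single spot may catch an RNA-rich nucleolus in one cell and thin cytoplasm in another. Map about ten cells per group. If most of the variation lies within cells, average several spots per compartment in future. If it lies between cells, EdU and p21 staining on a gridded dish after Raman will show whether it tracks arrest.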